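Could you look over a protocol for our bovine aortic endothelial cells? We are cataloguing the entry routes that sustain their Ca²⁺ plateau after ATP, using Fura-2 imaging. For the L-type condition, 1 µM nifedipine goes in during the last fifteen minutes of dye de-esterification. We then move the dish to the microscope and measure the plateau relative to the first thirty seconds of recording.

Your first frame comes fifteen minutes after the drug goes in, so you never see a drug-free baseline. Nifedipine can raise Ca²⁺ in some non-excitable cells, and an elevated starting level would make your plateau look blocked. The evidence is sparse, and your endothelium needs its own check.

Begin by exchanging 50 mM of the bath NaCl for KCl, and follow with ATP. Cells that answer ATP but ignore potassium are unlikely to use L-type channels, so move on to store-operated and TRP routes with Ca²⁺ removal and add-back.

If potassium evokes entry, record a fresh dish for two minutes, then keep imaging through five to ten minutes of light-shielded nifedipine. Subtract each cell's pre-drug mean ratio from its trace and compare with vehicle. A rise disqualifies nifedipine even if it fades, since stores may have changed. You would then need an unrelated blocker, checked the same way. With a flat trace, add ATP in the drug's continued presence. List the L-type route only if a blocker that does nothing alone reduces both the potassium and ATP responses.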